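**Study guide: what a substitution really preserves**

Flipping base pairs in a bacterial RNA switch is supposed to lock a gene off, by destroying one fold while sparing a rival hairpin that stops transcription. Yet several flips can weaken that hairpin, for unknown reasons, although every pair is retained. A graded series of flips reveals the usable range.

A design can thus conserve something on paper while damaging the function it was meant to protect.

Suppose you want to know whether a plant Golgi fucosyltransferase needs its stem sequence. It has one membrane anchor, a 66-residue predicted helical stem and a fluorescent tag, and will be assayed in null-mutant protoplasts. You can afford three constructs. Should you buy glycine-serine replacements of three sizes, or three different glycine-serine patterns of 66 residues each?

The second option trusts one conserved number throughout. Any side effect of that choice will recur in every construct and look like confirmation.

| | RNA switch | Enzyme |
|---|---|---|
| Target | Competing fold | Stem sequence |
| Conserved on paper | Pairing | Residue count |
| Also altered | Stopping efficiency | Reach from the membrane |
| False verdict | The fold is irrelevant | The sequence is essential |

The errors point in opposite directions because hairpin damage hides the expected effect, whereas poor spacing imitates it.

Choose the three sizes. Residue count does not fix length, since helices cover about 1.5 Å per residue and extended chains about 3.5 Å. Unlike the flips, the linkers should not simply be kept as small as possible: they can fail at either extreme, while about half the native count preserves activity. This rests on one enzyme and needs checking in yours. Order about 4, 36 and 66 residues, measure activity per amount of enzyme against wild type, and assess the sequence requirement from the strongest rescue.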